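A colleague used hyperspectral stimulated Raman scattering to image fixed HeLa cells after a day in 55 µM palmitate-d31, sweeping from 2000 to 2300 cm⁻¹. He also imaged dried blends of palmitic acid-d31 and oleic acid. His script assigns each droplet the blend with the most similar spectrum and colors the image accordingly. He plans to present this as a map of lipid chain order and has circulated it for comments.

The standards should be replaced before this map is used. The script always returns a nearest blend, even when none fits. Palmitate-loaded droplets can have an ordered C–D band, narrow and shifted downward, that these fatty acid blends do not reproduce. That mismatch belongs to the materials, so it carries over to stimulated Raman imaging.

He should dry DOPC/DPPC-d62 phospholipid mixtures from chloroform at ratios of 0 to 8, spaced by 0.5. These cover nearly all cellular band shapes, with palmitate-loaded droplets close to pure DPPC-d62. Each spot needs about ten concordant readings at room temperature, taken with his cell imaging settings. Overlays with droplets from cells given palmitate with and without arachidonate will show whether the match holds at his spectral resolution.

After removing slopes and normalizing, he can interpolate across ratio and refit each droplet, including measured background and a linear baseline. The fitted ratio is his order index. Droplets peaking at lower wavenumber than pure DPPC-d62 should get a separate out-of-range color.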